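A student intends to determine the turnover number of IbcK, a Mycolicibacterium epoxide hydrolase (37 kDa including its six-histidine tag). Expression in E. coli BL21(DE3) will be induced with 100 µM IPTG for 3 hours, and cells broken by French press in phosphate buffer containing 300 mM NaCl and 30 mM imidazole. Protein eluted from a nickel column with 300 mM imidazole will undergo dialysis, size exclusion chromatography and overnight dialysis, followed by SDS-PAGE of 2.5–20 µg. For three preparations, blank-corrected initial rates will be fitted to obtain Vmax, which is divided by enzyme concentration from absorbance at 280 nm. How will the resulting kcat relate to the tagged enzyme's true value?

If kcat came out wrong despite good blanks and reproducible fits, the likeliest source would be the denominator, because absorbance at 280 nm counts material whether or not it is catalytic.

Host proteins or smaller fragments could contribute, but halving kcat would require them to supply half the absorbance. Loading in 30 mM imidazole and following with size exclusion makes that unlikely, and gels carrying up to 20 µg would reveal contaminants at a few percent. Faint smaller bands, which could be clipped IbcK, would matter only in proportion to their amount. Dialysis and size exclusion also remove the imidazole that could distort absorbance.

The error that the gel cannot reveal is full-length but inactive enzyme, perhaps generated during overnight dialysis. However, typical soluble epoxide hydrolases of this size need no cofactor that dialysis could strip, and size exclusion removes aggregates. Nothing given suggests a large inactive fraction, although only active-site titration would measure it.

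The measured kcat should therefore be close to the tagged enzyme's true value under the assay conditions, roughly within 10–20% and more likely low than high. This assumes a sequence-derived extinction coefficient and substrate concentrations approaching saturation, with the result expressed per 37 kDa subunit.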